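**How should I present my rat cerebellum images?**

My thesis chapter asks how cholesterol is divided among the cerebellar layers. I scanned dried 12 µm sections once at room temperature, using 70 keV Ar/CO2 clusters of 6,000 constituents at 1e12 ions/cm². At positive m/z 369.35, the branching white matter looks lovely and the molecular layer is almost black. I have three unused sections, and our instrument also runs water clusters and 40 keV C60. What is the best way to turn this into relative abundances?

Reimage a section with water clusters before calculating anything. The molecular layer contains cholesterol, so its darkness suggests poor sensitivity or matrix suppression.

Your beam limits fragmentation, but that does not ensure that many ions leave the surface. In this kind of scan, 40 keV C60 yields more cholesterol signal despite its rougher impacts, and retuning Ar/CO2 is unlikely to close the gap. However, C60's grey-matter performance varies between labs, from strong to nearly blank. Water promotes ionisation and is the safer first attempt.

At 70 keV, aim for about 20,000 water molecules per cluster. Keep your present dose, and try the other beams on fresh, comparable tissue. For each beam, work out counts/(dose × area) in roughly five grey-matter and five white-matter patches, then average each set. These rankings rest on little replication, so you need your own measure of the difference.

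You should see cholesterol in every layer. Water is preferable for relative abundance because it seems less affected by the matrix. Even then, check your white-to-grey ratio against independently measured concentrations before interpreting it.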